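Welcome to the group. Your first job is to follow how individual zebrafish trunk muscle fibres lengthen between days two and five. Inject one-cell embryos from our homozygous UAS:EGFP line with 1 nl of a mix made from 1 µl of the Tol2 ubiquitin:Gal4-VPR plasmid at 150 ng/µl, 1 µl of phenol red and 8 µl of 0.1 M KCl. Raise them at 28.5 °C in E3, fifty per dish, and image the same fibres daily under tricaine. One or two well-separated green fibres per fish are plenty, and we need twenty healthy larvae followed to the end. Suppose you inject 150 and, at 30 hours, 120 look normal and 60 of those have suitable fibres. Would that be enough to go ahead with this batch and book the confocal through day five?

I need twenty of sixty, so I can lose two thirds of the selected fish. Normal-looking embryos usually survive brief daily anaesthesia and mounting much better than that, and they still have yolk through day five. Falling short would take something that affects most of the batch after the 30-hour screen.

The mix contains no transposase, so I should expect the Tol2 plasmid to stay largely unintegrated. Could the label disappear halfway through? The tenfold dilution gives 15 pg per embryo, an ordinary dose for mosaic expression. Unintegrated DNA is diluted in dividing cells, but differentiated muscle fibres have stopped dividing and typically express injected plasmid for many days. EGFP is also stable. I need neither inheritance nor uniform expression, so leaving out transposase actually suits the sparse labelling I want.

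UAS reporters can be silenced, but that is mainly a problem across generations, and I am selecting fibres in which the reporter already works. A strong activator such as Gal4-VPR can be toxic, yet the dose is modest, 80% of the injected embryos look normal, and my chosen fish have few labelled fibres. That does not exclude damage to an occasional cell, but it gives me no reason to predict widespread late loss.

That leaves whether I would really be measuring the same fibre each day, since a mistaken identity could still produce a convincing growth curve. More fibres may turn green as EGFP accumulates and new muscle forms. However, trunk fibres stay anchored within their myotome, and with only one or two well-separated ones to start with, comparison with the previous image should settle identity. Further myoblast fusion is part of normal fast-fibre growth and would not remove the label. The avoidable mistake is mixing up the fish in a shared dish.

Yes, I would go ahead and book the confocal through day five, and I am fairly confident of finishing with more than twenty. From the first session I would keep each larva in its own numbered well, with its fibres logged by side and somite.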